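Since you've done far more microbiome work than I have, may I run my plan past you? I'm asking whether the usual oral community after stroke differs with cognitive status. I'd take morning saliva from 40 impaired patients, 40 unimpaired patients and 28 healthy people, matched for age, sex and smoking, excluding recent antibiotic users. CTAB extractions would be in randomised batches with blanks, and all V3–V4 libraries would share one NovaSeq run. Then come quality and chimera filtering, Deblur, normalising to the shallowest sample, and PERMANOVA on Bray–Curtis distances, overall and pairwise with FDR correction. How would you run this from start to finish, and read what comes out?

Your question concerns typical composition, and PERMANOVA can also respond to unequal spread. With 40 against 40, however, it is fairly robust, so ordinary differences in variability are unlikely to create your main result. The 40 against 28 comparisons are somewhat more sensitive, tending to be conservative if patients vary more and liberal if healthy people do.

Depth could also run short, because Deblur discards error-containing reads. Still, losing roughly 70% of 100,000 reads leaves 30,000, or 30 reads for a 0.1% variant, which is ample for Bray–Curtis.

I'd run it as planned. Collect saliva before breakfast or brushing, record dental status, and freeze promptly. Sequence at 2 × 250 to span the roughly 460-base amplicon, remove primers, merge, filter and trim to one length for Deblur. Inspect the blanks and drop failed libraries before rarefying. Then run the overall and FDR-corrected pairwise tests, reporting R² alongside an ordination and distances to group centroids. A significant impaired versus unimpaired contrast, without grossly different spread, means that typical composition is associated with cognitive status, probably explaining only a few percent of the variation. Differences only from healthy people point to an association with stroke.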